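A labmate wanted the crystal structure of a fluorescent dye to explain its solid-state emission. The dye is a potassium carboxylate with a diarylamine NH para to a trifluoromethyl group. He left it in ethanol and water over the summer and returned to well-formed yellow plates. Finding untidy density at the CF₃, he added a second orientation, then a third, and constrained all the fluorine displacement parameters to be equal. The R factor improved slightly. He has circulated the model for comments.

The model assumes that the dye survived the summer, and nothing he has done tests that. In a basic salt with this substitution pattern, months in wet ethanol may replace CF₃ with COOH. Nine partial fluorines can mask the ten-electron difference, so a slightly better R factor is no reassurance. Direct evidence is limited to a urea carboxylate, with no established mechanism, but the checks are quick.

The most useful step is to strip out every fluorine site, refine again and view the unmodelled density. Carboxyl will show two peaks subtending about 123° at a planar carbon, generally near the plane of the ring. A real CF₃ will show an annulus or three peaks, about 1.33 Å out and 106° apart. Both have an aryl–carbon bond of around 1.49 Å.

He should pair this with high-resolution negative electrospray spectra of the mother liquor, the original powder and separately washed plates. The acid is 23.998 Da lighter than the dye. Fluorine NMR, if accessible, will reveal whether the resonance near −60 ppm remains.

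Should the group prove to be carboxyl, he needs two freely refined oxygens. An acid has bonds of roughly 1.21 and 1.31 Å, whereas a carboxylate has both near 1.25 Å. Those values, residual peaks and O···O contacts of 2.5–2.7 Å will locate the proton. The potassium count and formula also need revisiting because hydrolysis generates acid.

Should fluorine be confirmed, two restrained orientations are the place to start. A mixed composition requires evidence of both molecules in the plates. The finished model must have a quiet map, credible displacement parameters, no net charge and the observed mass.

If the plates have converted, he must describe a different compound, whose packing cannot explain the original powder's emission. He should then attempt quick regrowth from fresh dye in dry solvent, and verify aged solutions of related dyes before recording spectra.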